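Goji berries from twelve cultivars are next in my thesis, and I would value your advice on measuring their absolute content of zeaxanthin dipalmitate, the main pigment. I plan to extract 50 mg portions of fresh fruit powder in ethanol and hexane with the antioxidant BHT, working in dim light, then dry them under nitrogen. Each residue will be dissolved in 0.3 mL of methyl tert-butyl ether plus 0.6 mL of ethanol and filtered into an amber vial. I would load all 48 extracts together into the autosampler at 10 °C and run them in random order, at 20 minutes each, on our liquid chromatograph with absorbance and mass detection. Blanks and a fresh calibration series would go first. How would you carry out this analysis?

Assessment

Zeaxanthin dipalmitate has a long conjugated chain, so oxidation and isomerization come to mind first. BHT, dim light, nitrogen and amber vials already cover those well, and its ester bonds should survive in cool, neutral solvent. Detector drift also seems minor if I quantify by absorbance near 450 nm and reserve the less stable mass signal for identification.

Keeping the pigment dissolved is more doubtful. Both hydroxyl groups carry sixteen-carbon fatty acids, making a very nonpolar molecule of about 1,045 daltons. It dissolves well in the ether but poorly in ethanol, which makes up two thirds of the final solvent. If the fruit contains around 1 mg per gram, each vial holds 50 micrograms in 0.9 mL, alongside other lipids. That could dissolve at room temperature and pass through the filter, yet slowly precipitate at 10 °C. Forty-eight runs of 20 minutes take 16 hours, plus the blanks and standards, which gives crystals plenty of time to form.

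Would the design reveal that loss? The standards run first, while fresh, so the calibration would look excellent. Precipitation creates no breakdown peaks for the mass detector to notice. Random order spreads the loss among cultivars but leaves the absolute values low, and the richest extracts would lose the most, compressing real differences. I do not know the exact solubility in this mixture, so precipitation is not certain, but I think it likely enough to change the schedule.

My choice would be to extract as planned, store the dried residues under nitrogen in the dark at −80 °C, and dissolve and filter them at room temperature about three at a time, just before injection. Keep the random order and absorbance calibration, with no vial waiting more than an hour. As one check beforehand, inject a pigment-rich extract immediately and again after one and two hours in the autosampler. If its area falls by more than about 5 percent, prepare each vial individually as its turn comes.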